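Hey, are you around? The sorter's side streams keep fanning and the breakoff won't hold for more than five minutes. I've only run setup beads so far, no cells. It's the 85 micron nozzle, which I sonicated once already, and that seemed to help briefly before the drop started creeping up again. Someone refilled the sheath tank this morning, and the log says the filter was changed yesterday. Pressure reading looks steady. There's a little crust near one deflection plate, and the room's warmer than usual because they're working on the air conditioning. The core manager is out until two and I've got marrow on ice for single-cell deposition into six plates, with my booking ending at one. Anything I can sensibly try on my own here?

My best bet is air in the sheath filter after the change and refill, with temperature drift or nozzle debris next.

1. Bleed the filter, check the tank fittings, and purge bubbles from the flow cell.
2. With the stream and plate voltage confirmed off, clean the crust with water and dry thoroughly, if you're trained to. Salt can cause fanning.
3. Restart and watch for 15 minutes. Jumps suggest air or debris, so bleed again, then clean and reseat the nozzle, checking its seal. Slow creep suggests temperature.
4. Once stable, enable breakoff tracking, redo the drop delay, and test deposition on a plate lid. Recheck between plates.

If it still drifts, don't sort. Keep the marrow on ice in buffer with serum, and message the manager now for a slot after two.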